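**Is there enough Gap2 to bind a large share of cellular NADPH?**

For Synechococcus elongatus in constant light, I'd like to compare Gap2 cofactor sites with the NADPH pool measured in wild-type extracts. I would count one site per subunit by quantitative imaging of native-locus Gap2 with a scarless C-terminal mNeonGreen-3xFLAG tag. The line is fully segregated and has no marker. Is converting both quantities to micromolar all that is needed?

**Best answer**

Double the Gap2 count for your first pass, and measure the actual factor if the conclusion is close. In these growth conditions, S. elongatus contains about half as much of that fusion as wild type does of ordinary Gap2. Since your NADPH comes from wild type, the raw count would understate sites per NADPH roughly twofold.

The site concentration in molar units is N / (f × Avogadro's number × V), where N is tagged subunits per cell, V is cell volume in litres, and f is tagged abundance over wild-type abundance. Treat f = 0.5 as a placeholder, and also try one and values well under a half.

To determine f, grow both strains in parallel replicates and immunoblot dilution series with an antibody to native Gap2. Scale to total protein rather than Prk, which also decreases when Gap2 is tagged.

If sites remain a small fraction of the NADPH pool across that whole range, report that conclusion. If the answer depends on f, run the blots and use your own value.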